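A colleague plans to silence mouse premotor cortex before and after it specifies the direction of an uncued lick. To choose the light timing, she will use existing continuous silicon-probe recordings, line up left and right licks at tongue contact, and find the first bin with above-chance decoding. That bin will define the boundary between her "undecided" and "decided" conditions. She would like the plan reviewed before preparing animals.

Test whether direction can be decoded without knowing when the lick will come, before building anything on that boundary. In the existing sessions, take a window every 100 milliseconds containing only earlier spikes, and label it with the next lick's direction. Evaluate on held-out blocks, without filtering or splitting windows by time to contact. Compare the result with guessing the mouse's preferred side and with the contact-aligned curve.

The present plan is unsafe because an aligned onset appears even in a slow random walk that cannot forecast its choice. There, it reflects how long the walk retains its state. Premotor activity may well contain real preparation, and the balance between the two in cortex is uncertain. Both silencing conditions could therefore fall before any commitment.

If the regular windows beat the baseline, she can claim prediction and pilot triggering the light from that decoder's running output. If only aligned decoding works, she should report lick classification and drop the "undecided" and "decided" labels from the design.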